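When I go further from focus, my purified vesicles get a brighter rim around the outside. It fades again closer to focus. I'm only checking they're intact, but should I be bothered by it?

No, that's normal. Assuming these are electron micrographs, the bright rim is a Fresnel fringe, which gets stronger and wider as you go further underfocus. Its fading towards focus is just what you'd expect from the optics, and says nothing bad about your vesicles.

For an integrity check in cryo, about 2 to 3 µm underfocus at 200 or 300 kV usually gives enough contrast without the fringe hiding much. Judge them by the dark membrane line just inside the rim:

- Intact vesicles have a continuous, closed outline. They needn't be perfectly round, and larger ones often flatten a little in thin ice.
- Damaged ones show clear gaps, open ends or loose sheets of membrane. An occasional one is unremarkable, but lots would suggest rough handling or osmotic shock.
- If one looks doubtful, try 1 to 1.5 µm underfocus, where the edge is sharper though fainter. Take that image first on any fresh area, before beam damage builds up.

If you're using negative stain, about 1 µm underfocus is plenty, and cup shapes are usually just from drying.

Should you want sizes later, keep the defocus similar and measure to the dark membrane, since including the halo inflates the diameter. Otherwise, if the outlines are closed across a few grid squares, carry on.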